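Replacing tyrosine with phenylalanine is meant to show how a protein behaves without phosphorylation. In the tail of a bacterial kinase governing polysaccharide output, it can imitate phosphorylation instead, probably because the missing hydroxyl group also held subunits together.

Depleting Sec22b in dendritic cells is meant to interrupt delivery from the endoplasmic reticulum. It can also remove endosomes that aid antigen presentation, possibly through misrouting, while routine markers look normal. Both interventions reach beyond their targets.

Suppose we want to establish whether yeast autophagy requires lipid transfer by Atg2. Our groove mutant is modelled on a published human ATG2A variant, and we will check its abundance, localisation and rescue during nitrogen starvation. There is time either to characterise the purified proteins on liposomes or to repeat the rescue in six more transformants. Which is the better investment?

The groove substitutions are also a single intervention in machinery with several jobs. Membrane tethering corresponds to the subunit contact, and localisation to the reassuring markers. A hidden tethering defect would inflate the apparent need for transfer in every transformant alike.

Such defects are reported, on thin evidence, for human ATG2A mutants, so in yeast they remain a suspicion. Failed rescue cannot single out transfer until tethering is shown to be intact. Choose the liposomes.

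1. Measure capture of fluorescent liposomes by bead-bound membranes, titrating mutant and wild type alongside a no-protein control.
2. Measure transfer with matched lipids, vesicle sizes and partners.
3. Claim a transfer requirement only if tethering persists while transfer and rescue are lost. Otherwise, state that impaired tethering cannot be excluded.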